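A hasty reader would take the difference between a mouse ear's irradiated and shaded faces as pigment gained. I now see that part of it is deep pigment lost from the shaded face, for reasons unknown, and that the total hardly changes.

My other reading concerned calcium imaging, which divides fluorescence at one excitation wavelength by that at another. The two can fade at different speeds, making the ratio drift under steady calcium. Both methods trust a reference that has its own response to the experiment.

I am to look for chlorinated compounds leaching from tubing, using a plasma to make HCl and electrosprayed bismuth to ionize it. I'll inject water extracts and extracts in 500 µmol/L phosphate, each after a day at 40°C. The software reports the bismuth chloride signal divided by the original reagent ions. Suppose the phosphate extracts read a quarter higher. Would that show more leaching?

The chloride signal is my exposed face, and the reagent ions are my shaded one. If phosphate lowers them faster than the chloride signal, I'll report leaching that never occurred. Unlike fading, this would depend on sample composition, so extrapolating a baseline wouldn't help.

With lead, phosphorus depletes reagent ions about three times as much as it suppresses chlorine, probably because the product PbH₂PO₄⁺ goes on ionizing HCl. Aqueous formation constants are a useful guide to that selectivity, and bismuth also binds chloride strongly, so I suspect similar behaviour but can't borrow the number. I'll run equal chlorine in water and in phosphate, correct the undivided signals by those responses, and check spike recovery before claiming extra leaching.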